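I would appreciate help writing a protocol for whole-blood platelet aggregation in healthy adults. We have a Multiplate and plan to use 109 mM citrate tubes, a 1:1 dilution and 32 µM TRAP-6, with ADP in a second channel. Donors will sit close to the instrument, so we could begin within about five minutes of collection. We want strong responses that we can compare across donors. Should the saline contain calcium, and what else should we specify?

Specify the time since collection first, because it decides which diluent gives more. Adding 3 mM CaCl₂ to offset the citrate raises either agonist's response by about 20 units from 30 minutes onward. At five minutes, it leaves TRAP about 20 units below plain saline. The calcium reading is then about 30% short of its 30-minute value, while the saline reading is already there. Activation during the draw may briefly blunt platelets, but that is speculation and would not explain the calcium effect.

Here is how I would proceed.

1. Buy hirudin tubes if you are free to, and dilute with plain saline. Responses are highest and only about 10% down at five minutes. Take counts from EDTA, as hirudin causes roughly tenfold more clumping, and keep hirudin and citrate results separate.

2. If you stay with citrate, log the draw time and test at 30 to 120 minutes in 154 mM NaCl with 3 mM CaCl₂. TRAP will read roughly 10% below hirudin. Avoid intermediate waits, since we don't know when the diluents change places.

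3. If TRAP must be run on five-minute citrated blood, use plain 154 mM NaCl and a dedicated reference range. This won't rescue ADP, which reads similarly in both diluents at that point, down about a fifth with saline and a third with calcium.

4. Confirm any five-minute procedure yourself, because I can't exclude a contribution from diluent warmth or loading order. Divide one citrate tube from each of five or six donors, and test TRAP with both equally warmed diluents at five and 30 minutes, exchanging channels between donors. Keep calcium if it wins twice. If saline wins only early, the plan above stands.

As you want both agonists and have no deadline, use hirudin if you can get it, and otherwise rest the citrate tubes for at least 30 minutes and use calcium.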